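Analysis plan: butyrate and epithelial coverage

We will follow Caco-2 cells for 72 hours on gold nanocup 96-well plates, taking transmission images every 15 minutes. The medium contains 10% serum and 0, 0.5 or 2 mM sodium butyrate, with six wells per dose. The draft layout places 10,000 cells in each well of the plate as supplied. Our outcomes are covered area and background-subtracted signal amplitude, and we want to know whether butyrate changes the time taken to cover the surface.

Both outcomes depend on cells lying close to the gold, so we will amend the layout. Polyethyleneimine (PEI) should improve attachment and signal over serum alone, poly-L-lysine or collagen IV. All main wells and blanks will receive 50 µL of sterile 100 µg/mL PEI for two hours at 37°C, then two sterile water washes to remove toxic free polymer. After recording baselines in matching medium, we will seed 20,000 cells in 100 µL, since 10,000 gives sparse signals. Results differ between laboratories, so uncoated wells at each dose will check the benefit and reveal any masked butyrate effect.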